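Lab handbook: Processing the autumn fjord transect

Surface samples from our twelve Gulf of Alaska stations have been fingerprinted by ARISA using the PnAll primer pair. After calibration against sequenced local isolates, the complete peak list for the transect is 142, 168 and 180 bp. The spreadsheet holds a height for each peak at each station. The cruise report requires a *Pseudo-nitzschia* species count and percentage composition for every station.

1. Read through the size list first. In northern waters, PnAll can yield a 190 bp product from *Fragilariopsis oceanica*, along with unidentified products that may lie outside the target genus. These can inflate species counts and dilute percentages. This transect has neither, so the ordinary calculation applies.

2. Name the 142 bp peak *P. pungens*, the 168 bp peak *P. delicatissima* and the 180 bp peak *P. granii*. All three are confirmed sizes, and the calibration has already been applied.

3. Count every peak at a station to obtain its richness. Each size here represents a different species, so none needs merging or dropping.

4. Calculate each percentage as 100 × peak height ÷ total height at that station. The whole signal comes from *Pseudo-nitzschia*, so all of it belongs in the denominator.

5. State the detection cutoff and explain that the percentages refer to amplified ITS1 copies. Readers need the cutoff to compare cruises, and might otherwise mistake the values for cell percentages.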